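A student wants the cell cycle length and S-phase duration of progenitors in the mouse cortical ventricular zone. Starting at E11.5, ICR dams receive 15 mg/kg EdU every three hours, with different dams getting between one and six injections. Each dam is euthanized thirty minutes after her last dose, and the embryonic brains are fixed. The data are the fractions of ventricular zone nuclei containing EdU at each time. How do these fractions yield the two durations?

Begin with what limits the injection interval. When labeled embryos have to be born and raised, closely spaced doses at this stage can lose nearly whole litters to stillbirth or abandonment, and six-hour spacing is chosen for survival. These brains are fixed half an hour after dosing ends, so delivery and nursing never enter the experiment. The interval can be set by S phase alone, and the standard derivation applies.

1. Let Tc be the cycle length, Ts the S-phase duration, and G the fraction of cells that are cycling. Assume one asynchronous population spread evenly around the cycle.

2. The first dose marks the cells then in S phase. They make up G × Ts/Tc of all nuclei.

3. Unlabeled cells enter S phase at a rate of G/Tc. If the gap between doses is shorter than Ts, none can finish it unmarked. Three hours should meet this condition, as S phase here lasts roughly four hours or more.

4. At time t after the first dose, the labeled fraction is therefore L = G × (Ts + t)/Tc.

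5. The last cells to acquire label are those that had just left S phase at the start. They return after Tc − Ts, at which point L levels off at G.

6. Average the embryos within each litter, plot L against t, and fit a rising line followed by a plateau. Read G from the plateau. With slope m and intercept b, calculate Tc = G/m and Ts = b/m.

7. Confirm that the bend lies near Tc − Ts and that the fitted Ts exceeds three hours. If the rising part has too few points, add earlier collection times.

The estimates are approximate, since a growing population is not spread perfectly evenly around the cycle. Tissue toxicity also remains relevant, so compare pyknotic nuclei and mitotic counts with vehicle-injected controls. With healthy tissue, the student should keep the schedule and use the fit.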